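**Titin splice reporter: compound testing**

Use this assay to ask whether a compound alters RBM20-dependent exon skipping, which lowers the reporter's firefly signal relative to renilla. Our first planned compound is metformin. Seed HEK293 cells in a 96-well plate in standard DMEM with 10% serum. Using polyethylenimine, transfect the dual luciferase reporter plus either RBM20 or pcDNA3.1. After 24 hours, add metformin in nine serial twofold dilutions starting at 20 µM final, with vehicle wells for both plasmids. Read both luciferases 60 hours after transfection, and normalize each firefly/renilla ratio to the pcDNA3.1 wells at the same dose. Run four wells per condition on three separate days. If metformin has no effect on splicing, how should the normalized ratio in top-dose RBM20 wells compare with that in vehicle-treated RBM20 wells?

Let's write out what we divide by. Firefly over renilla corrects for cell number and transfection efficiency. Dividing by pcDNA3.1 wells at the same dose then removes drug effects on either luciferase that are shared by both plasmid groups. To mislead us, metformin has to affect the groups differently or push the signals down towards background.

Could 36 hours of metabolic stress do that? Metformin can inhibit complex I, activate AMPK and slow translation, and severe stress might not cancel cleanly. However, substantial effects in HEK293 cells generally take high micromolar to millimolar concentrations. These cells express little of the organic cation transporters that speed its uptake, and DMEM supplies ample glucose for glycolysis. Our series runs from 20 µM down to about 78 nM, so even the top dose is roughly fifty times or more below where we would expect growth to suffer. Toxicity is unlikely to move the result.

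What else differs between the groups? Only one depends on plasmid-expressed RBM20, so a drug that changed its expression would change skipping, and the empty vector would not correct for it. That is worth checking for a hit. Here it would require an appreciable change in RBM20 production or turnover, which we have no good reason to expect at 20 µM, particularly as the protein has had 24 hours to accumulate before dosing.

If metformin has no effect on splicing, we should see essentially the same normalized ratio in top-dose and vehicle-treated RBM20 wells. Both will sit below 1, because RBM20 still lowers firefly relative to renilla, and the top-dose value divided by the vehicle value should be about 1, with a flat response across the dilutions.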